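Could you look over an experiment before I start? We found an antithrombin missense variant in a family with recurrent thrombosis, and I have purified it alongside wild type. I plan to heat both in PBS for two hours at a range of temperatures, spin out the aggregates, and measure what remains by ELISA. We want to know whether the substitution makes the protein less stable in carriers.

Heat both proteins in 30% (w/v) Ficoll as well as in PBS alone. Ficoll mimics the crowding inside cells, which favours aggregation, so it can expose a defect that dilute buffer hides.

Run all four combinations together in triplicate at 250 μg/ml, normalizing each to its own 4°C control. Fit T50, the temperature at which half the antigen remains, and subtract wild type's value from the variant's in each medium. A more negative gap in Ficoll suggests that crowding selectively harms the variant. Matching PBS curves alone cannot clear it.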